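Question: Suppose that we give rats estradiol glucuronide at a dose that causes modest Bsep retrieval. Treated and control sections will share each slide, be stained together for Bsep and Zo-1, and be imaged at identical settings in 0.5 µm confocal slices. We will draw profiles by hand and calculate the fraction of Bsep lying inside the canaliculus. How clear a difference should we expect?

Best answer: Most people would worry first about staining batches, but your shared slides take care of that. I would look at what "inside" contains. You are treating a compartment as though it were all membrane, while viewing a sliver of it that may be mostly fluid. When the amount of labeled material in a window changes by chance from sample to sample, a real change in labeling becomes harder to see.

Here the window is the canalicular interior, where one slice meets microvilli and another meets open lumen. A control canaliculus cut through its lumen can therefore resemble a treated one that has lost Bsep. This explanation is probable but untested. The weakness of the inside fraction is seen in practice, however, so expect a faint difference or none, especially with hand-drawn lines. You might wrongly decide that your dose was too low.

You should get better separation from the same images by comparing the junctions with neighboring cytoplasm and ignoring the center. Hide the Bsep channel, draw 8 µm lines perpendicular to straight canaliculi, and keep those whose Zo-1 peaks match within 15%, with a valley under 20% of the lower peak. Call the 0.5 µm window on each peak M, the next 0.5 µm outward N, and a 1 µm window farther into the cell F. Sum Bsep over both sides and calculate M/(N + F). Individual profiles will still overlap considerably, so look for a fall in the averages per animal.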